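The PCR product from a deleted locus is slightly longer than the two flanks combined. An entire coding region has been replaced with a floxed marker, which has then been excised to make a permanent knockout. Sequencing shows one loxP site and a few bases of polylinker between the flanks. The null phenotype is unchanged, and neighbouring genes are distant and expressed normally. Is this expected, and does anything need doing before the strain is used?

Yes, this is exactly what is expected, and the locus needs no further work. Cre recombines the two loxP sites and leaves one 34 bp copy behind, along with any polylinker that lay outside them. That accounts for the extra length, and your sequencing confirms it. With the coding region gone and the neighbouring genes expressed normally, the scar is no reason to delay.

If you have not already done so, confirm that the strain has lost the marker and the Cre source, then freeze a stock and record the junction sequence. The same flanking PCR makes a convenient genotyping assay.

The scar only becomes relevant if you use Cre in this strain again, since it can recombine with a new loxP site and occasionally cause a rearrangement. In that case, recheck this junction afterwards, or use Flp/FRT for the next marker.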